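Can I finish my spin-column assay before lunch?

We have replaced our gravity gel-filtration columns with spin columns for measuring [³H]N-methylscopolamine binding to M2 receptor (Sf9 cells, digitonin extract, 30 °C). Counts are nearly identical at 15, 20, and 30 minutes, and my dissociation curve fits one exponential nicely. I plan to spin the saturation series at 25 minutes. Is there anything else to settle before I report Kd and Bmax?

A 25-minute result would overstate affinity, capacity, or both. Your three matching readings sit on top of a peak. In this preparation, binding crests around 20 minutes, drops substantially, and holds steady between 9 and 21 hours. That happens in the incubation tube, whichever column you use. Spin at about 15 hours, and expect a Kd around 10 nM.

To check, extend your time course to 1, 3, 6, 9, 15, and 21 hours at roughly 1, 10, and 100 nM, with matched nonspecific blanks. Pick a time at which all three traces have finished falling. Their endpoints should lie on a separate saturation curve incubated equally long.

Don't shorten the assay when you see counts dropping. Ongoing denaturation would keep removing signal, whereas a stable, nonzero level favors slow redistribution toward lower affinity. That explanation isn't proven, and a fragile subpopulation could also leave a plateau. If you are unsure, add saturating radioligand late and see whether the lost binding returns.

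Your tidy dissociation curve cannot exclude any of this, so five half-lives is no safeguard either.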